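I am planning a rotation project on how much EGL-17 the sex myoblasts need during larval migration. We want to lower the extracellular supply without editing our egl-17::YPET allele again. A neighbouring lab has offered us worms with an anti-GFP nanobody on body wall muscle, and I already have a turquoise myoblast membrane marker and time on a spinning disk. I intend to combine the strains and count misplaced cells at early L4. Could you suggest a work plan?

Change the binder before you start crossing. Muscle Morphotrap takes up no visible EGL-17::YPET, even though the tag is compatible and the trap works for Wnt. You could count normal cells all term without having lowered their supply.

Use a single safe-harbour copy of Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH, which puts the receptor isoform for EGL-17 on muscle. Make proof of capture your first milestone. After subtracting gut autofluorescence, you should see ligand on muscles near the source in sink animals alone. Capture is known for the mNeonGreen fusion, so verify it for yours, and check the muscles for abnormalities.

Next, score both myoblasts or their descendants against the uterine cells and developing vulva. Plan your numbers around roughly half being misplaced, mainly posteriorly.

Finally, measure YPET within the turquoise outlines in z-projections. Include only correctly placed cells, since distance alters uptake, and compare stage-matched sink and control animals by Mann–Whitney test. Even successful cells should contain less ligand, which shows that a reduced supply can still guide them.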